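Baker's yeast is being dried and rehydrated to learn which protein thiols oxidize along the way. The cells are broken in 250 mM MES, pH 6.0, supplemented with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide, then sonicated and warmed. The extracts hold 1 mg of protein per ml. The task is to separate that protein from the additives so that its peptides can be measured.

Begin with how the signal is preserved. Thiols oxidize more readily when deprotonated, so the extract is mildly acidic and should ideally remain so.

Next, extraction has unfolded the proteins, which makes their native solubility a poor guide. Ethanol should weaken their detergent coating and aggregate the exposed chains. Concentrated buffer should also screen repulsion from a negative surface. Carboxylate magnetic beads can therefore collect them without added base. This is SP3. The mechanism is likely rather than proven, but capture of around 90% or more is the right starting expectation, where charge alone would suggest heavy loss.

The quantities follow from a tenfold mass of beads and about 63% ethanol. Mix 200 µl of extract with 40 µl of beads at 50 µg/µl, then add 400 µl of ethanol, since 400/640 ≈ 0.63. Shake for five minutes, separate, and wash twice using 80% ethanol.

Finally, mass balance gives capture = 1 − (supernatant concentration × supernatant volume)/input mass. Yeast lies outside the mammalian evidence, so measure this once with standards in matching solvent.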